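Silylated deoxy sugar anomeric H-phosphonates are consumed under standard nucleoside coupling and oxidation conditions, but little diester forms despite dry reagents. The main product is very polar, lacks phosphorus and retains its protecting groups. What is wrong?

Most likely the anomeric phosphorus group is leaving during activation or oxidation, and pyridine is trapping the sugar as an N-glycosyl pyridinium salt. This assumes the usual pivaloyl chloride and iodine in pyridine. Deoxygenation and silyl protection both stabilise the oxocarbenium ion, so conditions that suit nucleosides turn your substrate into a glycosyl donor. Further drying won't help.

Check the byproduct for pyridinium protons at roughly 8 to 9.3 ppm, an anomeric proton beyond 6 ppm without phosphorus coupling, and a mass corresponding to the glycosyl cation plus 79. Hydrolysis is the alternative, but a silylated hemiacetal should move readily on silica. Then run phosphorus NMR before oxidation. H-phosphonate diester signals, usually a pair around 7 to 10 ppm, together with an intact anomeric proton signal, implicate oxidation or workup. If the pyridinium salt is already present, activation is responsible.

For the next attempt, I'd replace pyridine in both steps with 2,6-lutidine, whose methyl groups hinder attack at carbon. Premix your H-phosphonate with 4 to 5 equivalents of alcohol in dry lutidine (1 to 2.4 mL per 0.1 mmol), then add 2.5 to 4.5 equivalents of pivaloyl chloride dropwise at room temperature. Allow about a day, monitoring by phosphorus NMR, and stop once coupling is complete, since cyclic disiloxane groups can open. Oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water. Quench with thiosulfate in triethylammonium bicarbonate and include 1% triethylamine in the column eluent. Plan on roughly 40% with a simple primary alcohol, and test a small portion first, as your sugars may behave differently.

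Alternatively, reverse the partners. Put the H-phosphonate on the acceptor alcohol and couple it to the sugar hemiacetal, which avoids the anomeric mixed anhydride. Check the anomeric ratio, and oxidise promptly, still without pyridine, because the neutral diester remains fragile.

If cleavage persists, replace the silyl groups with acetates or benzoates, which strongly suppress ionisation. If the silyl groups must stay, couple the hemiacetal with the acceptor's phosphoramidite, oxidise cold with tert-butyl hydroperoxide, and remove the cyanoethyl group immediately to reach the more stable anionic diester.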